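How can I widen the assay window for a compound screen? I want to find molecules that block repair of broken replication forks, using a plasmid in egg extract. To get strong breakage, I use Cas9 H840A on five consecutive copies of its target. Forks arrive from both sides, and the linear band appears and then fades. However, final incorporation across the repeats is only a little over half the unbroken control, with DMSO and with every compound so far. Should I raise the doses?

Fix the substrate first, because your DMSO reaction may have no completed repair to inhibit. Stacked Cas9 targets can suppress that synthesis, perhaps through persistent binding. The fading linear band is no reassurance, since broken DNA can enter large products without finishing synthesis.

Check by measuring early linear (L) and circular (C) monomers. Collapse is f = 2L/(L + C), and intact daughters alone supply about 1 − f/2 of the control signal, given equal replication. Heavy collapse therefore predicts roughly what you see.

A single Cas9 target permits repair but is noisy for screening. Instead, interleave five Nb.BsmI sites, all nicking one strand, with six tet operators at a 23 bp period. Nick, gel-purify away the enzyme, and preincubate with Tet repressor for an hour. Supply repressor in the extract too, so the nicks stay open. Repressor-free reactions provide the unbroken reference.

Harvest at around two hours with phenol–chloroform, digest, and normalize to a control fragment and that reference, counting slightly shortened repeats. Resume screening once DMSO sits clearly above the calculated baseline.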